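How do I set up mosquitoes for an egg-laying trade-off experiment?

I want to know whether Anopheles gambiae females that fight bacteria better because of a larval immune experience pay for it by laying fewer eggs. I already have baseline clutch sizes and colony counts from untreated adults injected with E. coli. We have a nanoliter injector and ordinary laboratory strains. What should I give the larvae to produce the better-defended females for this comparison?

Most people would reach for heat-killed E. coli, so that no infection lingers in the adults. Unfortunately, those females may clear bacteria no better than controls, and you could report "no cost" for a defense you never induced. Use live E. coli, which should cut female loads by somewhat more than half. The stimulus apparently has to last through metamorphosis.

1. Grow a tetracycline-sensitive strain overnight in LB at 37°C and adjust it to an OD600 of about 5.
2. Inject 69 nL of fresh suspension into the mesothorax of early fourth instars, targeting 34,000 colony-forming units. Plate each inoculum and adjust, using dose = colonies × dilution factor × injected volume ÷ plated volume, in matching units.
3. Alongside them, rear untreated larvae and larvae given sterile LB, killed culture (95°C, 10 minutes), or 1 µm carboxylate-modified microspheres (0.2% solids in PBS).
4. Give some five-day-old females a similar dose of tetracycline-resistant E. coli. Homogenize each after 24 hours and plate on tetracycline, which excludes the larval strain.
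5. Use unchallenged females to count hemocytes and to check for carryover on antibiotic-free plates.
6. Complete at least three independent trials with ten or more females per treatment, counting eggs from their sisters. If you also assay males, model treatment, sex and their interaction.

Interpret the egg counts only once clearance has improved. If both live bacteria and beads fail, check your injections.

The beads matter especially for your question because they persist without infecting. Fewer eggs in both protected groups would point toward a cost of immune activation, while fewer in the live group alone could reflect infection.

The evidence for persistence is narrow, so let the killed group test it in your colony. If bacteria remain or hemocytes stay elevated, describe any cost as one of transstadial immune activation, since strict priming requires a return to rest.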